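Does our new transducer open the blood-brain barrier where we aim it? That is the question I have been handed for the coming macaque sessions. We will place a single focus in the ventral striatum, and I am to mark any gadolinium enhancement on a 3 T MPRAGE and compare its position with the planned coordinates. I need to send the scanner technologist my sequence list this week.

With MPRAGE alone, I might have nothing to mark despite a real opening. Striatal leakage that it barely shows can be distinct on T1-weighted variable-flip-angle 3D turbo spin echo (T1-SPACE), for reasons still unsettled. Not every lab finds this benefit, and a clearer spot doesn't prove a truer border. I'll request SPACE at TR 700 ms and TE 6.4 ms alongside MPRAGE, with equal voxel sizes and alternating order over three sessions. Unless SPACE separates the target from its mirror region better in both orders, without extra false spots, I'll keep MPRAGE.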